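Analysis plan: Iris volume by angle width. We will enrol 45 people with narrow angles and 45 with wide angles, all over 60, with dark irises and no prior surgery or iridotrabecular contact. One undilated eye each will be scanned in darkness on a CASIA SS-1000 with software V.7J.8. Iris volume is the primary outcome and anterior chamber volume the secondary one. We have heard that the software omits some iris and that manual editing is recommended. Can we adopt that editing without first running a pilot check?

Yes. With this instrument, version and type of participant, the omission is routine in both narrow and wide angles, including on clear scans. The root is wrong on nearly all slices, and the pupil margin on about half or more. Automatic iris volume falls about 7-10% short of expert tracing on average, whereas chamber volume is about 1% too large.

The size of the shortfall differs widely among eyes, so we cannot count on it cancelling between groups. Adding the same amount to everyone would leave both the group difference and the scatter untouched. The primary outcome therefore requires editing each eye, as follows.

1. We will save the automatic volumes for reference and give each scan a code that hides its group label.
2. A trained reader will open all 128 radial slices, spaced 1.4 degrees apart, in the built-in editor. No slice will be skipped for looking sharp.
3. On both sides of each slice, the reader will extend the iris to its junction with the ciliary body and to the pupil margin. This step deserves the most care, as these are the places where tissue is left out.
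4. The reader will move the angle recess, which the software tends to set on the ciliary body, to the apex of the angle.
5. The posterior iris and anterior lens surfaces will be redrawn wherever they stray.
6. As our chosen form of review, a second reader will look over each slice. The root is difficult to see and readers may draw it generously, so we will describe our boundary rule in the report.
7. Both volumes will be recomputed from the final outlines.

We will report each outcome as the narrow-angle mean minus the wide-angle mean, with a 95% confidence interval. Editing will begin with the first participant, and only recomputed volumes will enter the comparison.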